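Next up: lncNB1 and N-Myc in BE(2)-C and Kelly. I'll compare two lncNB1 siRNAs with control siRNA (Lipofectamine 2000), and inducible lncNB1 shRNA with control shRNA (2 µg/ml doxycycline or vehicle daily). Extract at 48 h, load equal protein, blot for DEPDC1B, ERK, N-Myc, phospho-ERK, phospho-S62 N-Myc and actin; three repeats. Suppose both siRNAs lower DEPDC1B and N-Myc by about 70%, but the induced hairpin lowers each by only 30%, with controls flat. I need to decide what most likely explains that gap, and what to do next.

I need to compare how long each method has really been working by 48 hours. Transfected siRNA loads within hours, giving roughly 36 to 42 hours of depletion. The hairpin must be induced, transcribed and processed, and may need 24 to 48 hours to deplete the RNA. DEPDC1B message and protein must then decay. With an illustrative overall half-life of a day, 42 hours gives a 70% fall, whereas 12 hours gives 30%. N-Myc turns over in roughly half an hour, so it should follow closely. Doxycycline replaced daily won't run out.

Could sick cells explain the larger siRNA effect? Poor health would have to more than halve both proteins relative to actin. Equal loading corrects for cell number, flat controls argue against reagent toxicity, and two agreeing sequences make off-target effects unlikely. Knockdown-induced arrest could contribute, but is less likely to dominate this early.

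I think the hairpin has most likely produced later or shallower knockdown, so the gap doesn't undermine the siRNA result. I'd measure lncNB1 by RT-qPCR alongside the blots at 24, 48, 72 and 96 hours, noting viability. I expect the proteins to fall further by 72 to 96 hours. If the RNA plateaus high, I'd sort for stronger expression or change hairpins.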